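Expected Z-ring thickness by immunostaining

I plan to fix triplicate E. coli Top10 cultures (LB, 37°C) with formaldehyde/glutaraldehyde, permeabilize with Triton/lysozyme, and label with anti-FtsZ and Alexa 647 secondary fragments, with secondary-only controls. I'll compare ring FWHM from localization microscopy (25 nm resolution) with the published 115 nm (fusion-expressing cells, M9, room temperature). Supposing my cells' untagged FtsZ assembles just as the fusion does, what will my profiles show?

I'm imagining a misleading width alongside clean secondary-only controls, and asking what those controls would miss. The first thing is the distance between FtsZ and the dye. A primary antibody plus a secondary fragment displaces the fluorophore by roughly 10 to 15 nm. That would matter greatly for a single filament, but here the offsets point in many directions and act as a blur on a broad band. If I treat that blur as roughly 30 nm FWHM and add it in quadrature, 115 nm becomes about 119 nm. The 25 nm resolution adds only about 3 nm more, and the published value already includes its own blur. To reach 150 nm, I would need nearly 100 nm of extra blur, far beyond what these labels supply.

Next I wonder about growth conditions, since cells in LB at 37°C are larger and divide faster than those in M9 at room temperature. But a larger cell mainly means a larger ring diameter. Thickness along the cell's long axis reflects how loosely the filaments cluster, and I have no reason to expect it to scale with cell size. With assembly assumed to match the fusion's, any shift should be small.

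Finally, fixation and permeabilization could disturb the ring or leave epitopes inaccessible. Aldehyde crosslinking comes before the lysozyme, though, so the structure should be held in place. Incomplete labelling would mostly make rings patchy around their circumference, and would bias the width only if it strongly favoured the edges or the centre, which seems unlikely.

I therefore expect a single midcell peak with a mean FWHM close to the published 115 nm, roughly 110 to 130 nm, with individual rings scattering more widely. Any antibody broadening should be slight. I would proceed as planned, taking profiles along the long axis and comparing rings at similar stages of constriction.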